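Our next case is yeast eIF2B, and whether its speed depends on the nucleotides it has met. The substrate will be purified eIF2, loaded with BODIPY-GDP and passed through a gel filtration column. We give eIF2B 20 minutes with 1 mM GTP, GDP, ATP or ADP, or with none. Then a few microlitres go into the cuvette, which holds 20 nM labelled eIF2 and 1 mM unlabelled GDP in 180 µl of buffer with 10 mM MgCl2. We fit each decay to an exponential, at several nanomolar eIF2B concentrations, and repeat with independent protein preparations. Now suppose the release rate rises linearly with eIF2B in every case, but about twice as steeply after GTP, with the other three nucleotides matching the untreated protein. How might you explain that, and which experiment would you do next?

I first wonder what else enters the cuvette with eIF2B. Roughly 3 µl of 1 mM nucleotide gives about 17 µM, so could carried-over GTP act directly on eIF2? It faces a 60-fold excess of GDP, which eIF2 binds much more tightly, and that chase already prevents the label from rebinding. Free nucleotide also cannot enter the site until BODIPY-GDP leaves. A change in spontaneous release would move the intercept, or, if carryover scales with the eIF2B added, would need an implausibly strong effect to double the slope. Nor can that much GTP appreciably deplete 10 mM magnesium, and ATP would chelate it similarly.

The label and gel filtration are common to every condition, so I turn to the 20-minute wait. Dilute eIF2B might lose activity through dissociation or sticking to the tube, and GTP might protect it. Since the slope reflects both catalytic efficiency and the amount of active enzyme, preventing a 50% loss would look like twofold activation. That is possible, but it requires substantial decay and protection that GDP and ATP do not provide, which would itself point to specific GTP recognition.

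My likeliest explanation is therefore that GTP binds eIF2B and roughly doubles its apparent kcat/Km, with both the guanine base and the gamma phosphate mattering. The pyrophosphorylase-like domains of the gamma and epsilon subunits are candidate sites. The effect must either persist after dilution or be sustained by micromolar GTP despite the excess GDP.

Next I would test binding directly, using radiolabelled GTP and eIF2B verified to be free of eIF2, with unlabelled GTP, GDP and ATP as competitors. I expect saturable binding that GTP competes best, over concentrations matching those that stimulate exchange. Alongside, I would compare fresh with mock-incubated eIF2B to check for protection, add the carryover dose of GTP straight to the cuvette to see whether preincubation is needed, and try GMP-PNP to ask whether hydrolysis or phosphate transfer is required.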